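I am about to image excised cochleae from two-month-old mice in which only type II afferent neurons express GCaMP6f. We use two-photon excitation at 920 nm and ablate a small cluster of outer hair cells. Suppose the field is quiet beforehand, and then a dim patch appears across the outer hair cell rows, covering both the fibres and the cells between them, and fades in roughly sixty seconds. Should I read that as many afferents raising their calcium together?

Your patch would cover cells that have no GCaMP. Non-neuronal cochlear tissue commonly brightens in mice with only neuronal expression. In adults this mainly follows damage and lies mostly in the outer hair cell region, and it lasts about a minute, much like an averaged GCaMP response. The patch therefore would not by itself show that afferents responded.

Evidence from wholly indicator-free animals is thin, so measure it on your own microscope. Take about three two-month-old mice without GCaMP, ablate several sites in each at your usual settings, and run your normal analysis. Compare their raw fluorescence change with that in your experimental mice. PPADS cannot replace this step, because it can reduce intrinsic activity too, though that isn't established specifically for adults.

Also stain for GFP, and outline fibres and patches separately on standard-deviation projections. The fibre traces may still include intrinsic light.

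If the controls barely brighten, analyse as usual. If they brighten appreciably, include them in every condition and claim afferent calcium only where verified fibres clearly exceed them.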